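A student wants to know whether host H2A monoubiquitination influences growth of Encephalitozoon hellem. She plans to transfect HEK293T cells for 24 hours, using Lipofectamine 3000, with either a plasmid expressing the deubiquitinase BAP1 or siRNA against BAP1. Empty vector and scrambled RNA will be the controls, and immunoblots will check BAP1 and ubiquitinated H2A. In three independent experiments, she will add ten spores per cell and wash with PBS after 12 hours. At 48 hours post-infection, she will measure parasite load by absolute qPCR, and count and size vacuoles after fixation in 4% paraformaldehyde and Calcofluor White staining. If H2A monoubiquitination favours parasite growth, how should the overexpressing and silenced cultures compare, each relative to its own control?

BAP1 removes ubiquitin from H2A at lysine 119, so overexpression should lower the mark and silencing should raise it. HEK293T cells transfect efficiently, and both manipulations should persist through the roughly 72 hours from transfection to harvest. BAP1 needs ASXL partners, which could limit the effect of overexpression, but the planned immunoblot for ubiquitinated H2A will reveal whether the mark actually moved.

Altering BAP1 could also affect host survival or proliferation, changing parasite yield simply by changing the supply of healthy cells. To mimic or reverse a clear effect, that would require substantial cell loss or impairment relative to the matched control. This is unlikely over three days in HEK293T cells, whose p53 and Rb checkpoints are already blunted, and the controls share the transfection stress. Vacuole size is also much less dependent on cell number than total parasite DNA is. Expressing load and vacuole counts per host cell would account for modest differences.

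Calcofluor stains chitin, so it can miss early stages that lack a spore wall. By 48 hours, however, spore formation should be under way, and qPCR detects all stages, so the direction of the comparison should hold.

If H2A monoubiquitination favours growth, BAP1-overexpressing cultures should show less ubiquitinated H2A, fewer parasite genome copies, and smaller and probably fewer visible vacuoles than empty-vector cultures. Silenced cultures should show more ubiquitinated H2A, higher parasite load, and larger and probably more numerous vacuoles than scrambled-RNA cultures. The two effects need not be equal in size.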